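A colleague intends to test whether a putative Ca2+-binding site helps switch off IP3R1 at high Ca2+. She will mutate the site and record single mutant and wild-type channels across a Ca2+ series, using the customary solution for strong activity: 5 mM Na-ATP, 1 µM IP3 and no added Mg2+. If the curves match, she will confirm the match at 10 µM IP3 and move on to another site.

The rule for abandoning the site is unsafe, because every recording uses 5 mM Na-ATP. That concentration can conceal weakened inhibition, as it does for CD-site mutants of human IP3R1 in DT40 nuclei. Her confirmation step would not protect her, since the CD-site double mutant still looks normal at 10 µM IP3. Whether other sites behave this way is an open question, so a negative result needs both low and high ATP behind it.

She should base the comparison on 100 µM Na-ATP with 1 µM IP3 and no added Mg2+, running 5 mM alongside. Activity will remain strong, although its peak will shift to about 1–10 µM Ca2+. Each series must run from activating Ca2+ to far above 10 µM, with free Ca2+ calculated and measured because ATP binds it.

Within each ATP level, she should look for a mutant that rises and peaks normally but stays more active as wild type falls. I recommend approving the plan once the low-ATP series replaces the extra IP3 series.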